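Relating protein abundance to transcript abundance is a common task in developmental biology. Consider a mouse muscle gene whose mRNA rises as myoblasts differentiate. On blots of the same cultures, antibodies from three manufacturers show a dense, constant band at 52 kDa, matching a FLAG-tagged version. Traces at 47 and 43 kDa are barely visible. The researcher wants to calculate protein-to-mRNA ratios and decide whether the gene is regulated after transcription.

A hasty calculation would report falling protein output per transcript, although the numerator and denominator might belong to different genes. Manufacturers often choose overlapping immunogens, so their products can all detect one abundant bystander. A FLAG tag can reduce mobility beyond what its mass explains, bringing the standard into line with that bystander. The real product could be one of the traces below.

Identity must therefore precede densitometry. Begin by plotting the immunogens on the protein sequence. Treat overlapping reagents as one line of evidence, and add one directed elsewhere. Next, express the protein with and without FLAG, alongside an empty-vector control, and probe with antibody to the protein. The untagged form sets the expected position. Be wary of any endogenous candidate running above a longer, similarly modified tagged form.

The decisive step is depletion. Use the day of differentiation when the transcript peaks, which offers the best chance of seeing a scarce product. Load knockout or knockdown lysate and parental lysate equally, apply every antibody, and assess the 52, 47 and 43 kDa signals one by one. Confirm the depletion directly, since a line sold as a knockout may retain intact message.

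Where a clean knockout is unavailable, add material from a species whose protein diverges within one immunogen. A true candidate should be missed by that antibody and found by one to a conserved region. Enrich a scarce target beforehand, or a blank lane will be uninformative.

Quantify only a band that declines on depletion, is seen through unrelated regions and runs consistently with the untagged form. Measure it within the linear range, normalise to total protein, and divide its fold change by the mRNA fold change. If no band meets these conditions, the regulatory question remains open.

This approach rests on narrow evidence, from one acidic, mostly disordered protein. The controls may well vindicate the dense band, and they are the way to find out.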